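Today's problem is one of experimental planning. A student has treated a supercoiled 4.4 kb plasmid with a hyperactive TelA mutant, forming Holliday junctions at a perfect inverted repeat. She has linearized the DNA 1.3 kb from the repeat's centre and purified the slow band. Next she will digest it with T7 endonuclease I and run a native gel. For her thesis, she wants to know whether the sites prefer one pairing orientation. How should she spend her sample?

She should reserve most of it for a time course with reduced nuclease, and judge orientation only if two-arm products appear. The textbook promises diagnostic bands at 2.6 and 6.2 kb, where like arms are joined. But even a brief digest takes these junctions mainly to single arms, here 1.3 and 3.1 kb, as though all four strands were cut. Single arms look identical whichever way the sites paired, and an asymmetric centre won't reliably prevent them. The evidence is only qualitative, and gentler digestion may still leave her question unanswered.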